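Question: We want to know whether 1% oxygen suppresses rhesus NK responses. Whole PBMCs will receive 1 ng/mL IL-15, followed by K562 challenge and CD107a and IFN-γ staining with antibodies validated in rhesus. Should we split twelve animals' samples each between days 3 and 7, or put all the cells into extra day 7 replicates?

Best answer: Antibody cross-reactivity is the usual concern, but your validation covers it.

The second option rests on one late look, and early differences often close with time. During simulated digestion of an oily drug formulation, aqueous drug can plunge within minutes and then partly recover, so the endpoint hides much of the fall.

Your gap between oxygen levels could close too, and extra replicates would only measure a misleading null more precisely.

Split the samples. In human PBMCs, both responses are suppressed on day 3, whereas by day 7 degranulation matches and IFN-γ reverses, probably because dividing normoxic controls lose output. For rhesus cells that is only a suspicion, which two harvests will test. Leave the PBMCs unfractionated, label with division dye before seeding, and report both arms. Add a day 7 killing assay, since human cells still kill poorly then.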